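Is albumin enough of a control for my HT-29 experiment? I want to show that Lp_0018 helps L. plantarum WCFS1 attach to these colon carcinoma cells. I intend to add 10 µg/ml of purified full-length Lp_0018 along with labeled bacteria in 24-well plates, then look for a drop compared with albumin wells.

Keep the albumin, but change your competitor. Whole Lp_0018 holds on to both WCFS1 and carcinoma cells and links them, so your dose gives around ten to thirty times more adhesion. My bet is that it catches the host through heparan sulfate. Its hold on bacteria requires the N-terminal region, and you can cut that off.

Make the substrate-binding domain alone, and check by flow cytometry that it binds HT-29 but no longer binds bacteria. Recut it if either check fails. Then give separate wells the domain, the whole protein or albumin, all at 10 µg/ml, with bacteria at an OD600 near 0.5. After an hour, rinse three times in phosphate-buffered saline and read.

The domain doesn't boost adhesion, and on most lines it takes off a quarter to two thirds. I suspect it sits where the bacterium's own copy would dock. A line can fail to respond, though, and more fragment or a second line would be my first try then. Base your conclusion on the domain versus albumin.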